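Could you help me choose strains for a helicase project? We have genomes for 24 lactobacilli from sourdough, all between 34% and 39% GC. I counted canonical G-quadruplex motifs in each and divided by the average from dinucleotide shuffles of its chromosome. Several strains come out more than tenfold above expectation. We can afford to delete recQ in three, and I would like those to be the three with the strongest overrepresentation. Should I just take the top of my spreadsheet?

Recalculate the ranking first, because it may mostly reflect how unevenly your strains distribute their guanines. Motifs in AT-rich chromosomes often sit in G-rich stretches a kilobase or more long, where chance matches are common. Your shuffle dilutes those stretches and shrinks the denominator. Even a tenfold excess can arise this way.

Cut each chromosome into consecutive 1-kb pieces, shuffle each with its dinucleotides preserved, and reassemble them in order. Do this 1,000 times, counting motifs on both strands exactly as before.

Rank strains by log2((observed + 0.5)/(shuffled mean + 0.5)), keeping the raw counts alongside. For a p-value, add one to the number of shuffles that match or exceed the real count and divide by 1,001. Be prepared to lose most of your candidates.

For any that remain, count recurring motif sequences only once, so that a repeat does not choose your strain. Also try 200-bp pieces, remembering that these can absorb real signal.

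Make deletions in the strains that hold up, even if there are fewer than three. Whether their motifs fold in cells will need its own experiment.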